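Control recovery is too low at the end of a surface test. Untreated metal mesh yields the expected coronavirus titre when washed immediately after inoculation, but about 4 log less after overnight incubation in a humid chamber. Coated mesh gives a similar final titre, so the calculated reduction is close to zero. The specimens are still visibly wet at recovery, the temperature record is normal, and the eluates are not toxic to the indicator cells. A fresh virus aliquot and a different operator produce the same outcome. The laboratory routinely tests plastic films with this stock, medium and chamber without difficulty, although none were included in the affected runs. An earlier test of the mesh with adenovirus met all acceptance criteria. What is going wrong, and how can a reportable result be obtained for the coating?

Most likely the bare mesh is itself inactivating the virus. Copper, brass and zinc surfaces release ions during wet contact, and even stainless steel mesh can be active over long wet exposures. An enveloped coronavirus can succumb where the tougher adenovirus survives. Eluates that spare the cells don't rule this out. The coating is therefore being compared with an active control.

Confirm the alloy and any plating, then run plastic film, bare mesh and coated mesh together, in triplicate, recovering at zero, 0.5, 2 and 6 hours and overnight. Plastic shows natural decay, so any extra loss on bare mesh is due to the mesh. If both fail, check the chamber and medium.

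Progressive adsorption to the mesh is the other candidate. Compare eluate RNA with infectivity: preserved RNA suggests inactivation, while loss of both suggests retention or degradation. Retention calls for stronger elution, such as vortexing with beads in medium containing protein. Also spike fresh virus into medium incubated overnight on mesh to test for active leachate, and verify that your neutraliser stops it.

For reporting, use a shorter contact time at which bare mesh meets the control criteria. Also try a drying test, since steel that is active wet may be inactive on drying. Leave 75 µL on 2.5 cm squares and on plastic, uncovered in a safety cabinet until dry (about three hours), then titrate. Credit the reduction to the coating only if bare mesh stays close to plastic, and label it as a drying result.

If overnight contact is required, agree plastic as the reference with the client and report the deviation, showing bare mesh alongside. That measures the whole article, including exposed metal, so isolating the coating's overnight contribution requires coated and uncoated inert substrate. Report the existing runs as invalid, since they don't show that the coating is inactive.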